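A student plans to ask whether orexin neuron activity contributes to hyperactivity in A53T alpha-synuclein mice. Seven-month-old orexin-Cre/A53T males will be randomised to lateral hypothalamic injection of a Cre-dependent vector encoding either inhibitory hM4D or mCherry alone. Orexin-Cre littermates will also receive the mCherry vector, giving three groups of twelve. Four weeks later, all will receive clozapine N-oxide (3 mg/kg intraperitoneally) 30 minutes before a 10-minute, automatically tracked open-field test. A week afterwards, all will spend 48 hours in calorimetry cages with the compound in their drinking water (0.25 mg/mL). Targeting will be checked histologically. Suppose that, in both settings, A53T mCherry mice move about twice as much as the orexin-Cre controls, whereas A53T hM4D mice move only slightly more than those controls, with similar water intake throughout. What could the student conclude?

The first thing I would weigh is that clozapine N-oxide converts partly to clozapine, which can affect movement without any designer receptor. However, all three of your groups receive it, and the key comparison is between randomised A53T mice with the same surgery, injected dose and similar water intake. Even if the A53T genotype changed sensitivity to clozapine, both of those groups would share that change. To explain the result, an off-target effect would have to nearly halve activity in the hM4D group alone, while the equally exposed mCherry mice remained twice as active as controls. That is not credible. Clozapine acting on hM4D itself simply produces the intended inhibition.

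The other consideration is that orexin neurons support normal arousal, so inhibiting them might also reduce movement in healthy mice. You have no non-A53T hM4D group to measure that. Gross sedation is an unlikely explanation, since the treated mice still move slightly more than controls and drink normally, including over 48 hours. Some general reduction in arousal is plausible, but that would still be a route by which orexin neuron activity supports the excess movement. It limits claims about disease specificity without undermining the question you asked.

Provided histology confirms targeting, you can conclude that orexin neuron activity contributes substantially to hyperactivity in these A53T males, and that chemogenetic inhibition brings their movement close to control levels. Agreement between the brief open-field test and the calorimetry cages shows that the effect extends beyond a short response to novelty or injection. You would need further experiments to say that these neurons are abnormally active in A53T mice, or that orexin peptide itself, as opposed to a co-released transmitter, is responsible.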